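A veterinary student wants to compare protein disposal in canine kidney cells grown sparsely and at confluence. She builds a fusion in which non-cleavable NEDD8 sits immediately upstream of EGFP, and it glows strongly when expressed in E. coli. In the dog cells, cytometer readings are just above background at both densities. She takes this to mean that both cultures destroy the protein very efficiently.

**1. Which change to the construct matters most?**

She should insert a spacer between NEDD8 and EGFP. Eight residues can rescue fluorescence while the protein remains short-lived. Without one, the fusion emits little light in mammalian cells, however bright it is in bacteria. Her low readings therefore cannot distinguish efficient disposal from plentiful dark protein.

**2. How can she tell whether the rebuilt reporter is bright enough?**

She should expose the kidney cells to 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. From matched treated and untreated samples, she calculates the change in mean fluorescence divided by the change in GFP band intensity, avoiding saturated bands. A reliably fluorescent, destabilized GFP on the same blot provides the benchmark. Falling severalfold short means trying a different spacer or relying on blots.

**3. What remains to be checked before she compares densities?**

The rescue is known only from a mouse line, so she should also verify rapid turnover in dog cells by blotting a cycloheximide chase. If flow then shows no density effect, she should confirm that by blot too.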